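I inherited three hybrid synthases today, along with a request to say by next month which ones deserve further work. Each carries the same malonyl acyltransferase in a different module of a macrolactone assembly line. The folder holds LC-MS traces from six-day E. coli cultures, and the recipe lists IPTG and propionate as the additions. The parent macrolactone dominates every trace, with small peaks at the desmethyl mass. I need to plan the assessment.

What catches my eye is that propionate was the only precursor fed. That builds up methylmalonyl-CoA, while malonyl-CoA stays under tight control, drains into fatty acids and dwindles once growth stops. I expect desmethyl/methyl to be about S × [malonyl-CoA]/[methylmalonyl-CoA], where S is whole-module selectivity. With one feed I cannot disentangle S from the pools, so ranking these traces could mean discarding good constructs. I will mark all three undetermined.

My main job is to provide malonyl-CoA. Malonate by itself will do little, so I need Rhizobium trifolii matC for uptake and matB for ligation to CoA. I will integrate them behind lacUV5 at a neutral locus to avoid another plasmid. I will pass over MadLM and MdcF, since inducing those importers can harm cells. I also have no reason to delete bioH and withhold biotin, particularly as my propionyl-CoA carboxylase needs that cofactor.

Each construct gets four conditions, crossing the presence of matBC with the presence of malonate. I will grow cultures in rich defined medium to OD600 0.6, chill them to 18 °C, and add 0.1 mM IPTG and 20 mM propionate, plus 20 mM neutralized sodium malonate where assigned. Propionate stays because the unswapped modules depend on it. Incubation takes six days. To settle the dose, I will titrate malonate with propionate fixed, weighing titre against slower growth.

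My table will list host, feed, both absolute titres and their molar ratio. I want to see more desmethyl product specifically when genes and malonate are combined, because losing parent product would also improve the ratio.

A shift beyond a hundredfold is possible, but the evidence is narrow and yields may stay low. My recommendations will rest on the supplemented flasks. If those look unchanged, I will check malonyl-CoA by LC-MS, or follow flaviolin at 340 and 520 nm in a parallel RppA culture. Only after confirming a rise will I pursue misfolding or gatekeeping.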